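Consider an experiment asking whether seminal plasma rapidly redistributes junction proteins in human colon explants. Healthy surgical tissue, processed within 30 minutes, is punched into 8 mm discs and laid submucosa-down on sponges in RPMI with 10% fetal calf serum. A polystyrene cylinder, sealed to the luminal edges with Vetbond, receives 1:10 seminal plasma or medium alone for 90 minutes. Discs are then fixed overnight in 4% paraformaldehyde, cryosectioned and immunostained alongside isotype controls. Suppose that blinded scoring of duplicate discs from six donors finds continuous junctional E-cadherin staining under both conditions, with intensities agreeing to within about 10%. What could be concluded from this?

I first wonder whether the tissue lasts long enough to answer the question. Colon without a blood supply does shed epithelium, and cyanoacrylate can injure what it touches. But this is about two hours before fixation, with glue confined to the rim, and substantial deterioration usually takes longer. To hide an effect, damage would have to disrupt the controls too or strip away the responding cells. Continuous junctional staining in both arms argues against that, provided the scored fields include surface epithelium inside the cylinder as well as sheltered crypts.

Could the staining miss a change? Intensity alone might, since redistributed protein is still present, but the pattern was scored too. Substantial internalisation would break up the junctional outlines. A small mobile fraction could go unnoticed, and a calcium-chelated disc would show how sensitive the scoring is.

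I would conclude that 1:10 seminal plasma caused no appreciable redistribution or loss of junctional E-cadherin at 90 minutes in explants from these six donors. That is a sound negative result for this protein, dose and time. I wouldn't extend it to tight junction proteins or permeability, which can change while E-cadherin stays in place and would need their own measurements.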